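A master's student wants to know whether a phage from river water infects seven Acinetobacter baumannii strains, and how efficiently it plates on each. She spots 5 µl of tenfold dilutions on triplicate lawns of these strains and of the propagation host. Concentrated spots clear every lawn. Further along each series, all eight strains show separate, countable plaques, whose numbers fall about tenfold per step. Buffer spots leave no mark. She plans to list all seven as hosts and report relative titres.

**1. Check first for discrete plaques on every strain. Are any pairs unresolved?**

None are. Each strain gives individual plaques that thin out with dilution. A plaque grows through successive rounds of infection, so she already has evidence of replication and can list all seven as hosts.

**2. When would her plates have been insufficient?**

They would have left the question open for any strain showing an untouched lawn, or clearing that faded without separating into plaques. Such A. baumannii strains sometimes support the phage in broth, even with a normal growth curve. She would then have passaged a low dose with that strain and titred it on a host that gives plaques. No strain here fits that description, so passaging is unnecessary.

**3. How should she finish the analysis?**

She should proceed as planned. Titre in PFU/ml equals the plaque count divided by the product of 0.005 ml and the dilution, such as 10^-6. Efficiency of plating is the titre on the test strain divided by that on the propagation host. She reports each ratio with its spread across replicates.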